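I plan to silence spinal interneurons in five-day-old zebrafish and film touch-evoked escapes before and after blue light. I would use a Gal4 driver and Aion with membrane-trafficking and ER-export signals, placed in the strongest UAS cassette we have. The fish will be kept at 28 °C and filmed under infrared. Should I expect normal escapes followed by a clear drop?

Your prediction has two halves, and the first assumes that cells tolerate maximal production of a protein that is also unusually well delivered. Efficient transport means that less is required, and going far beyond that requirement can alter a cell before the experiment begins. If that happens in your interneurons, the first films will already show abnormal escapes. Weakened escapes would leave less to suppress, and you would underestimate the cells' role.

For fish this is only a suspicion. The evidence comes from one fly circuit, and the cause is unknown. In larval nociceptive interneurons, this enhanced Aion impairs baseline behaviour from 20×UAS, yet silences adequately from 5×UAS. It needs less expression than its parent, but those repeat numbers may not transfer to your animal.

Start with a weaker cassette, or compare weak and strong versions. Before giving blue light, compare escapes with those of driver-only and UAS-only siblings kept under identical lighting. A suitable line should match them. If it doesn't, exclude stray light and reduce expression. Move to the stronger cassette only if escapes are normal and silencing falls short.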